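A sample that has not been stabilised continues to react for as long as it waits. In Golgi-Cox staining, brain tissue soaks in metal salts for weeks to reveal its neurons. Unfixed, previously frozen human brain digests itself at the usual warm temperatures, probably before the stain arrives, and far fewer neurons appear.

Mouse blood can change even on ice. Within a couple of hours, most of its plasma arginine may disappear while ornithine rises, probably because an enzyme keeps converting one into the other. In both cases, a loss during handling passes for a property of the original material.

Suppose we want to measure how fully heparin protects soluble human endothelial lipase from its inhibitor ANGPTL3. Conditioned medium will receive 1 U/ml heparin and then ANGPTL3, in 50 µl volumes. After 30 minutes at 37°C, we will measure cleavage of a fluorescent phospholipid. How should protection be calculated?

The half hour of warmth corresponds to the staining bath and the wait on ice, and active lipase is what can vanish. Anything that changes its rate of loss will be scored along with the inhibitor. Heparin happens to accelerate that loss, for unknown reasons, shortening the half-life from about 25 minutes to 15. Expect 25% of the starting activity to remain with heparin and 44% without. Against untreated enzyme, complete protection would therefore resemble roughly 40% inhibition.

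Chilling helps the brain tissue, but ANGPTL3 inhibits poorly in the cold, so here the decay must be measured. Because heparin destabilises the lipase even while blocking its inhibitor, it requires a separate baseline. Prepare enzyme alone, with heparin, with ANGPTL3 and with both. Warm all four equally and read at room temperature. Calculate inhibition as 1 − (activity with ANGPTL3 / activity without), once for the heparin pair and once for the plain pair, and judge protection by comparing those values.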